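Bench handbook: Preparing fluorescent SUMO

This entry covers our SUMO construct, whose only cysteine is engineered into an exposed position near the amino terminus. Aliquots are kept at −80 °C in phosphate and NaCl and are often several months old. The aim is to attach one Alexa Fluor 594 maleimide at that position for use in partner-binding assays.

Adding TCEP and labeling overnight is customary, but some disulfide dimers resist TCEP, and the dye ends up on lysines.

1. Treat with 10 mM DTT for 30 minutes and confirm monomer on a nonreducing gel, since dimerized cysteines cannot react. Adjust the treatment if dimer persists.
2. Desalt thoroughly, because DTT consumes dye.
3. Immediately label with fivefold dye for two hours at room temperature and pH 7.4, which limits amine modification.
4. Verify attachment solely at cysteine by tryptic peptide mapping, because lysine-labeled protein can still pass binding assays.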